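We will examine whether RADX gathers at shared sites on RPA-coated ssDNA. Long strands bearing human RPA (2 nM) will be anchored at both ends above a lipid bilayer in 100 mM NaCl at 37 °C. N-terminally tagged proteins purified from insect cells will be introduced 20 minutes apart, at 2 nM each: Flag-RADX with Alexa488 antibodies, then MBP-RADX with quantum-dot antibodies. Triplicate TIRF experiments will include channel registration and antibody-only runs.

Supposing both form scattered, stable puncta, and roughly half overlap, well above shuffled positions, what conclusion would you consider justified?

The first comparison is between observed and chance overlap. An optical spot spans roughly 300 nm, corresponding to perhaps a thousand nucleotides and a few dozen RPA molecules. As a rough illustration, three puncta on a 12 µm strand, each with a 300 nm matching radius, give about 15% chance overlap. Reaching 50% would require a much more crowded strand, and your shuffling accounts for density.

Could the second protein simply be forced into the few remaining sites? At 2 nM there is roughly one molecule per cubic micrometre, or about 100 billion in 100 µL, so depletion by sparse tethered DNA is unlikely. Scattered puncta give no sign of saturation, and their stability lets the first protein mark positions across the 20-minute gap. Incomplete labelling would tend to lower the measured overlap.

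MBP adds about 40 kDa and could alter affinity or the fraction overlapping. To overturn the result, however, it would have to create attraction to the very positions occupied by Flag-RADX. That is unlikely for a generally monomeric solubility tag, and the constructs need not bind identically for this test. Registration and antibody-only runs address the more immediate labelling artefacts.

I would conclude that RADX gathers nonrandomly at shared sites on RPA-coated ssDNA, with later arrivals favouring positions already occupied by RADX. This is consistent with self-association, although optical overlap does not distinguish direct RADX contact from a common preference for local features of the strand, or establish stoichiometry.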